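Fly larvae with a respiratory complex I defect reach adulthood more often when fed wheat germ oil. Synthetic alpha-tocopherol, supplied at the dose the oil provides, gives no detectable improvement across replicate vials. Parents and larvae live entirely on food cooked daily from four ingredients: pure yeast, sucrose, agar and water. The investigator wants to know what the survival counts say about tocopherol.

Supplemented survival equals baseline survival, plus the supplement's net effect, plus any interaction with food additives. Subtracting the control removes only the baseline. When food contains nipagin, a preservative that can harm mitochondria, the remaining interaction may cancel a real benefit, so mutants and healthy flies need testing with and without it.

These four ingredients include no preservative, so that term drops out. Calculate supplemented minus unsupplemented survival as usual, with a confidence interval based on vials. Report no detectable rescue at this dose, then examine purity, dose, uptake and combinations.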